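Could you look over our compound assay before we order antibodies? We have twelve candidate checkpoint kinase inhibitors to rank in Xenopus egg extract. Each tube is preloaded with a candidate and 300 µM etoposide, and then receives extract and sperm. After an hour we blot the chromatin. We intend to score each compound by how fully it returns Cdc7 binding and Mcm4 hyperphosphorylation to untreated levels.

Hold back the etoposide until nuclei form, about half an hour after sperm. Preloading traps topoisomerase II on decondensing chromatin, stunting nuclei and reducing Cdc7 regardless of signalling, so even excellent inhibitors would fail your Cdc7 score.

Your Mcm4 drop probably needs that shortage alongside checkpoint-driven dephosphorylation, since Cdc7 is otherwise plentiful. If late dosing erases it, screen using 100 µM aphidicolin with partial Cdc7 inhibition (roughly 0.75 µM PHA-767491).

Reports from other groups are inconsistent, so first pilot both timings, with and without caffeine, examining nuclear size, both proteins and checkpoint activation.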